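A hasty reader of paired pipette recordings from rat hippocampus would conclude that its excitatory neurons rarely connect. Yet optical methods can find several times more connections. Nucleotides leaking from the pipettes possibly suppress transmission, while inhibitory responses seem spared. In general, an instrument can depress one thing that it measures while leaving another intact.

Worked case.

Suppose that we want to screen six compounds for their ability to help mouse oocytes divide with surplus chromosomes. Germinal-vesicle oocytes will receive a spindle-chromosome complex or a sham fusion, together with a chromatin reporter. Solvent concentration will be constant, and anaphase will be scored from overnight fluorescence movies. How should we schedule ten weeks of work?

The whole schedule rests on a baseline obtained by probing live cells. If susceptibility to the probe varies, a sound reference says little about the test group. Filming here takes the place of the pipettes, shams resemble the spared inhibition, and recipients may resemble the silenced connections. The match is one of logic only, but limited evidence does suggest that extra chromosomes make these oocytes sensitive to imaging. The arrest would then be overstated, and a winning compound might merely protect against the microscope.

Because filming shams identically leaves this possibility open, reserve the first weeks for transfers and shams, each filmed and unfilmed, with everything else matched. Score polar bodies simultaneously and confirm with spreads, noting whether filmed shams also underperform. Start the screen only if a useful deficit persists without imaging, and keep the last weeks for retesting hits in unfilmed oocytes.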